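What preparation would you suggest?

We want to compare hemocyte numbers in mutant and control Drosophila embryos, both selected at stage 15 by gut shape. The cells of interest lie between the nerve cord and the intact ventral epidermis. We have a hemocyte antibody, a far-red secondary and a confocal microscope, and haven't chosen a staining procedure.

A developmental delay could confound the counts, but staging by morphology deals with that.

Counting after staining does recall a problem with imaginal discs. Rinses sort cells by attachment when those cells have a way out. On disc surfaces, gentle washes can reveal recruitment, probably by sparing tighter-gripping cells, while none or too much can hide it. Labs' results are mixed, so disc workers should check a wash series.

Your hemocytes, however, will be fixed in place beneath an epidermis, and buffer can't carry them off.

Use ordinary whole-mount staining. Dechorionate, fix for 20 minutes in 4% formaldehyde with heptane, and remove the vitelline membrane. Block, incubate with each antibody, and wash as thoroughly as usual. Then count the same segments in every embryo.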